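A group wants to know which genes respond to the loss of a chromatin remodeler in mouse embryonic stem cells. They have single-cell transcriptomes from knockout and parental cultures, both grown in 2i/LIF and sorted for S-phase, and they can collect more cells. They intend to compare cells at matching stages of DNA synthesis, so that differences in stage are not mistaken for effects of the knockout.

Matching requires a trustworthy clock. Seurat's default scores subtract coarsely matched controls from marker expression, so both can be negative, labeling most of these S-phase cells G1. Keeping only S calls would then restrict the comparison largely to early S, since G2/M calls mark late S.

Replication, however, doubles each region once, so 100 × replicated bins / analyzed bins measures progress directly. Sequence DNA and RNA from the same cells, fit expression against that percentage, and match genotypes using markers that track it in both. Markers borrowed from other systems transfer poorly.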